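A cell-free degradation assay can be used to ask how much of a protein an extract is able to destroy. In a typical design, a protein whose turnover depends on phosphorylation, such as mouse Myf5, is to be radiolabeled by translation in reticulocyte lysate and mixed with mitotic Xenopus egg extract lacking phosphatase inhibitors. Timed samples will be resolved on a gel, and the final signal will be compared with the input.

Assay three portions of one translation side by side: untreated, incubated with agarose-bound alkaline phosphatase for 30 minutes at 37°C, and incubated identically with plain beads. Desalt each before adding it to extract, then divide the protein's summed bands by their total at time zero. Untreated material alone can mislead, because mitotic Xenopus extract degrades lysate-made Myf5 less completely without the treatment. For other proteins the effect remains an open question, so look in both directions. If all portions agree, use untreated substrate. Otherwise, judge the phosphatase against the plain-bead control and report both treated and untreated results.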